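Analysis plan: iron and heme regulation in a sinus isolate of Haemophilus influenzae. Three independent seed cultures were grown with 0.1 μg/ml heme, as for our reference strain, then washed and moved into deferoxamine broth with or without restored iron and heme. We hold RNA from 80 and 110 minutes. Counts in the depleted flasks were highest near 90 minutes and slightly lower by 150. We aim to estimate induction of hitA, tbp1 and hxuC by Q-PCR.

The natural first choice is to analyze the 80-minute RNA, since those cells were still multiplying. We will not rely on it. In heme-starved H. influenzae, RNA can be too erratic for Q-PCR by the time counts peak, probably because heme reserves run low before viability suffers. A small, repeatable decline therefore puts both harvests in doubt.

We will first correct the seed culture. Two-hour seeds at several heme concentrations, including 0.1 and 2 μg/ml, will be washed and depleted as before, with plating every 30 minutes through 150 minutes. Sensitive strains need about 2 μg/ml, although that value requires checking in this isolate. Because counts cannot predict RNA quality, we will compare total RNA and target yields among independent cultures at both harvest times.

We will adopt the lowest concentration that sustains viability, gives reproducible yields, and shows all three targets rising on depletion and falling on restoration while ompP2 stays level. Only those cultures will contribute fold changes, calculated as 2^(−ΔΔCt), with ΔCt as target minus gyrA and ΔΔCt as depleted minus replete.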